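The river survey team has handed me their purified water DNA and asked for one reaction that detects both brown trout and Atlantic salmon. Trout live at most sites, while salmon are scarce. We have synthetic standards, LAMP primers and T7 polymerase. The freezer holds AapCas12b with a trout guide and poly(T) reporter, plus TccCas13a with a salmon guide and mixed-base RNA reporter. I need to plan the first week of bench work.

The tube I most need is one with lots of trout target and no salmon. It is tempting to assume that Cas12b touches only DNA, but activated AapCas12b can also cut most RNA reporters, with poly(U) being spared. Trout streams could then appear to hold salmon while every field blank stayed clean.

Experience with this enzyme pair is inconsistent, so my own mixture has to decide. On day one I will run the synthetic trout standard in the complete reaction and compare the salmon channel against no template. A flat trace lets me continue with these reagents.

A rising trace means TccCas13a can serve only as an internal control, and salmon should go to HheCas13a with poly(U). That enzyme can fail in one-pot reactions, so I will screen primers and guides for a convincing signal first. My starting conditions will be 56 °C for one hour, with 80 nM of each enzyme–guide complex, 4 µM poly(T) and 1 µM poly(U).

Then I will test neither fish, each fish and both. Detecting trace salmon amid excess trout needs its own validation.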